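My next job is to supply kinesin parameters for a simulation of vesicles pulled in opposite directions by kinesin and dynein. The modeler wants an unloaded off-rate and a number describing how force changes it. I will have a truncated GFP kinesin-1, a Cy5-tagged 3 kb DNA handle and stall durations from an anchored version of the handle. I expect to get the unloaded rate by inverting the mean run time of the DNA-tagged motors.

Everything in the force response will be scaled to that unloaded rate, so I need to know whether the handle changes it. There is a truncated kinesin-1 whose runs last roughly 1.5 times as long with this much DNA trailing behind. The factor isn't firm, but it would lower an apparent off-rate by about a third.

I'll record both colors in about three independent chambers and separate tagged from untagged runs within each movie. With one cutoff for both, an exponential fit gives τ = average qualifying duration − cutoff, and the off-rate is 1/τ. I'll bootstrap τ(DNA)/τ(bare) and gather more runs if the interval is loose.

The loaded rate must come from the stalls themselves, because the free-DNA factor doesn't transfer to anchored tethers. Nobody has settled which baseline better represents zero force, so I shouldn't silently pick one.

Unless my ratio is tightly around 1, I'll send two parameter sets, each with its own baseline and force response, and ask for the simulation to be run with both.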